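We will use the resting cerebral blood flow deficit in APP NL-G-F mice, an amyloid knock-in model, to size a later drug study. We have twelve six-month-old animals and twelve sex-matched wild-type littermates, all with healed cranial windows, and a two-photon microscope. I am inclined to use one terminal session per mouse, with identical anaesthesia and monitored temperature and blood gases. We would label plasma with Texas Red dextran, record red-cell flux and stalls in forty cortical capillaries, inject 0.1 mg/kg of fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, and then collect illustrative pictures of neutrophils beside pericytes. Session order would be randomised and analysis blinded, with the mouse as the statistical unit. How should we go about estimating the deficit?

Could anything given to these mice alter the flow being measured? Anti-Ly6G is the obvious candidate, because binding neutrophils can reduce their adhesion and release capillary stalls, which would shrink the deficit, though not every lab finds this effect. But flux and stalls are recorded before the injection, and each session is terminal. The antibody cannot affect earlier measurements or carry over to another session, and the later pictures are only illustrative. Texas Red dextran is a standard plasma tracer given to both groups.

Does anaesthesia spoil the comparison? It changes vascular tone, as do carbon dioxide and temperature, but the regimen is identical and the physiology is monitored. The estimate will describe resting flow under that anaesthetic, which is a reasonable basis for a drug study measured the same way. Healed windows limit acute surgical effects, while randomised order and blinding address drift and scoring bias.

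Are forty capillaries enough when flux varies so much between vessels? If the spread within a mouse were, for illustration, 60 percent of its mean, dividing by the square root of forty would leave a sampling error near 10 percent. Stalls are rarer and their frequency will be noisier, but flux supplies the main estimate. Treating the mouse as the unit avoids counting neighbouring vessels as independent animals.

Would twelve mice per group then give a useful answer? The standard error of the difference is the standard deviation between mice multiplied by the square root of two twelfths, or about 0.41. The 95 percent interval therefore extends roughly 0.85 standard deviations either way. That is moderate precision, adequate for planning, and the same animals supply the variance needed for the power calculation.

I would go ahead as proposed, and I am fairly confident that the design is sound. Average the pre-antibody flux within each mouse, express the genotype difference as a percentage of the wild-type mean with its confidence interval, and size the drug study from that estimate and the variation between animals.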